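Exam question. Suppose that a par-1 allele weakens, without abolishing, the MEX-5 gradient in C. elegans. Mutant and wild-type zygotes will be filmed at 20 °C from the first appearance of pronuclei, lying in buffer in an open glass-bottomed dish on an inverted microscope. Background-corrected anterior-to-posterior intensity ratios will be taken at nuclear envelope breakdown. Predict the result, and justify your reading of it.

Model answer. An impaired cell is being observed from early in its self-organization. In such designs, a stress from the preparation can disturb the mutant while sparing the control, possibly because only the control has reserves. Weak par-1 zygotes, for instance, can behave variably when pressed between agarose and a coverslip during polarity establishment.

That effect requires both a young embryo and compression. These embryos are young enough, but they rest in an open dish with only liquid above them. Nothing squeezes them at any stage, so there is no onset of compression by which to select them.

The ordinary prediction therefore holds. Wild type should give a ratio well above one, and the mutant a ratio between that and one. Film as planned, include the youngest zygotes, and read the difference at envelope breakdown as the effect of the allele.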